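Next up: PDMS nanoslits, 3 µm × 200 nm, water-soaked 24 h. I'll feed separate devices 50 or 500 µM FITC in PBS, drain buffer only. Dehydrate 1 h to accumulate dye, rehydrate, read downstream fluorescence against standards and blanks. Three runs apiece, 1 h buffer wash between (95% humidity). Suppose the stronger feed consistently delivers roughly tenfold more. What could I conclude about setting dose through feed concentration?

During dehydration, water escapes through the PDMS and draws solution into the slit, leaving dye behind. The amount collected should be approximately the feed concentration multiplied by the volume drawn from the feed side. Both feeds are osmotically dominated by PBS, so their water fluxes should be similar, and a tenfold ratio is physically reasonable.

If that conclusion proved wrong despite good standards and blanks, the unseen step would most plausibly be precipitation inside the slit. Concentrated FITC could leave a deposit that obstructs transport or dissolves during a later run, and downstream calibration would not reveal it directly. To change the answer, however, the deposit would have to withhold or contribute a sizeable share of a dose. It would affect the 500 µM feed first, compressing the ratio or making successive deliveries drift. A consistent tenfold difference, including the first run, argues against both.

Lasting deposits are also unlikely under these conditions. FITC is mainly anionic in PBS, and rehydration restores contact with fresh buffer. With a diffusion coefficient of roughly 400 µm²/s, dissolved dye crosses a few hundred micrometres in minutes, well within the hour of washing. Any temporary precipitate that redissolves on rehydration simply joins the intended dose.

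The supported conclusion is that feed concentration sets the delivered dose approximately proportionally at 50 and 500 µM, repeatably over three cycles with this geometry and timing. Interpolation between those feeds is reasonable, while higher concentrations, longer dehydration or other solutes would need their own calibration.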